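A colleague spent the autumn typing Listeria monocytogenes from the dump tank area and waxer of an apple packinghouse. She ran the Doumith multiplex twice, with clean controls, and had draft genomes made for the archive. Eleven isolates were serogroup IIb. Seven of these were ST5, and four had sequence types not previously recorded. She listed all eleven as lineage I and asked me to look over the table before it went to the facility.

Reading IIb as lineage I is the customary approach, but it works only if lineages III and IV have been ruled out, which this multiplex cannot do. The IIb marker, ORF2819, also occurs in some lineage III strains. Her duplicate runs and controls show that the marker is present, and they would look equally good in either lineage. Lineage III can make up a substantial share of the isolates in an apple packinghouse, so the four unfamiliar genotypes need more evidence.

The ST5 entries can stand, since that is an established lineage I type. For the rest, I recommended these revisions.

1. Change each entry to "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)" until it is resolved.
2. Search its seven-allele profile against known profiles. If six alleles match a member of an established clonal complex, put it in that complex, which normally settles the lineage. If every known type differs at two or more loci, continue to a tree.
3. Take the genomes out of the archive, call core-genome MLST alleles, and make a neighbor-joining tree from the allele differences, including references for all four lineages. This is the decisive step. Had there been no genomes, an alignment of the seven concatenated MLST sequences would have served.
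4. Assign a lineage only where the isolate clearly groups with its references. A seven-gene tree with weak support or conflicting loci would need genome data to resolve it.
5. Compare the assignment with the PCR. If an isolate falls in lineage III, report lineage III and list the IIb pattern separately. Do not translate that pattern into serotype 1/2b.

I told her that all four might still prove to be lineage I, as most IIb isolates do. The evidence for the mismatch is too limited to give odds, but her own genomes can answer the question.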